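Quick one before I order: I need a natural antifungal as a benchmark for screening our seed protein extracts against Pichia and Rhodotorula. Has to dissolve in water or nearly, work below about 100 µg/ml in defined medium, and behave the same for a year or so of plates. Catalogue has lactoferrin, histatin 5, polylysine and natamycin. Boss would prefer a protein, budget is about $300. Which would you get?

I'd get polylysine, provided it is epsilon-poly-L-lysine, the natural fermentation product. It is very water soluble, stable, usually active against yeasts below 100 µg/ml in defined medium, and as a polypeptide should satisfy your boss. Check the listing, because the alpha form sold for coating slides is synthetic.

I'd rank the others in this order.

1. Natamycin is the one to buy if only alpha-polylysine is listed. It reliably inhibits yeasts at about 1 to 10 µg/ml, but is not a protein, dissolves poorly in water and needs protection from light. Use a DMSO stock, keeping the solvent at 1% or less.

2. Lactoferrin is a true protein, but its activity varies too much with lot, iron saturation and medium for a benchmark. Even a highly pure, low-iron grade can miss your cutoff, possibly because it has fewer antifungal fragments than dairy powders.

3. Histatin 5 is salt sensitive and easily degraded, and a year's supply would probably exceed your budget.

A gram of epsilon-polylysine is plenty and should fit the budget. Make a 10 mg/ml stock in water, filter sterilise it, and freeze single-use aliquots in polypropylene at −20 °C. First test twofold dilutions from 256 to 0.5 µg/ml against both yeasts, since Pichia species vary in sensitivity, and switch to natamycin if either misses your cutoff. Keep pH, salts and inoculum fixed, and use broth if possible, because polylysine binds to agar and gives misleadingly small zones.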